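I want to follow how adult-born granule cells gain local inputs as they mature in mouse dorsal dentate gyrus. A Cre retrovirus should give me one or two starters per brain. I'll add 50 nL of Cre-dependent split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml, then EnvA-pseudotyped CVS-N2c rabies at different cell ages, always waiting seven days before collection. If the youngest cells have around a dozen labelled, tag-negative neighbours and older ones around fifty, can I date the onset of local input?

A dozen cells is within what this preparation labels without any Cre: up to about 20 near the injection, lacking clear tag staining and therefore resembling inputs. Your earliest point could be entirely background.

Include a few mice without Cre, using identical virus lots and doses and the same seven-day survival. Subtract their highest local count from each brain's total. Counts at or below that maximum establish neither the presence nor the absence of inputs. Report the earliest age that clearly exceeds it as the first detectable local input, allowing that connections may form sooner.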